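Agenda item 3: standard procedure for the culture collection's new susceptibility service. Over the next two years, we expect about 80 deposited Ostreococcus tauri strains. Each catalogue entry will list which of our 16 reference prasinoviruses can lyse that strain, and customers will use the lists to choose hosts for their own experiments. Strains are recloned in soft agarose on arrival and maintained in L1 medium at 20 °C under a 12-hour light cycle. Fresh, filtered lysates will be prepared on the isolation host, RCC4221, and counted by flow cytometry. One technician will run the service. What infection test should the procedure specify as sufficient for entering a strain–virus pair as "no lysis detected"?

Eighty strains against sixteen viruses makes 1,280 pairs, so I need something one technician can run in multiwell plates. That assumes one convenient format can speak for the pair, as though lysis depended only on strain and virus. Customers will use these hosts for plaque assays as well as liquid infections, so would a negative well also be a negative lawn? Replicates and higher doses in wells cannot answer that.

Nothing in the set-up predicts a disagreement. It is only from experiments on Ostreococcus that the exception is known: on less susceptible strains, liquid culture can miss something like half the viruses that clear a lawn, and occasionally a pair lyses only in liquid. The evidence covers few strains and the cause is unknown. The isolation host tends to hide the difference, whereas challenging a few more resistant deposits both ways would reveal it. The extra work is tolerable, since the strains already grow in agarose and one lawn takes many spots.

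I'll specify two tests for every pair: spots on soft-agarose lawns read after a week, and liquid cultures followed by fluorescence for about fifteen days, with RCC4221 as the lysate control. Either alone risks false negatives, so "no lysis detected" requires both to be negative, with each format recorded separately.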